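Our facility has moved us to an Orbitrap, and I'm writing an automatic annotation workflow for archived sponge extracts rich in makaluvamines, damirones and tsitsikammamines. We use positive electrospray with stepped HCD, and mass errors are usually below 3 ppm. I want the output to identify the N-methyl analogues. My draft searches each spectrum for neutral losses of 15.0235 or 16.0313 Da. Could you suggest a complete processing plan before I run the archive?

Make the deciding test a CH₂ increment of 14.0157 Da over the unmethylated parent, present in both the precursor and its core-retaining fragments. Your draft risks overcalling because methyl-free pyrroloiminoquinones can lose •CH₃ and CH₄, apparently by core rearrangement. Even an Orbitrap cannot separate losses with identical formulas.

Build the workflow in this order.

1. Estimate mass bias from known compounds, then assign precursor formulas. The two-decimal markers below are approximate and may read 10–40 ppm low, so establish their accurate values before applying narrow windows.

2. Route features by class. Use HCN and CH₃NO losses to suggest unbranched makaluvamines, CO losses for similarly small damirones, m/z 211.04 for tsitsikammamines and 249–251 for discorhabdins.

3. Apply the increment test within each class. Compare 188.0818 with 202.0975 for the protonated makaluvamine core, and 145.03 with 159.05 for tsitsikammamines.

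4. Add 77.9105 Da for every bromine an ion retains. Send possible O-methyl, S-methyl and side-chain remnants for manual review, since each can supply the additional carbon.

5. Return "putative N-methyl" for concordant formulas and shifted fragments, or an N-methyl reference match. Return "putatively unmethylated" when such evidence favours a methyl-free compound, regardless of methyl loss. Default to "unassigned", including for hits supported solely by your current search.

6. Before processing the archive, run makaluvamines I and A and confirm that only A is called N-methyl. The markers come from mostly putative QToF annotations near 40 eV, and stepped HCD may change which ions you see. Keep methyl-loss intensity out of the score unless several methylated and several methyl-free standards separate cleanly within a class.

Expect gaps in the output. Putative 16,17-dehydro tsitsikammamines lack these marker fragments, and no N-methyl marker is established for discorhabdins. The software should also leave the methyl position blank unless you have NMR data or a standard with the same retention time and spectrum.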